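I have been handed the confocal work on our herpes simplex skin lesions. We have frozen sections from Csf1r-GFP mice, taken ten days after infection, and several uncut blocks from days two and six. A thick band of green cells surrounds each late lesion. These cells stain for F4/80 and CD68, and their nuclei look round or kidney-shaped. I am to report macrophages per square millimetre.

Before counting, I need a feature that separates macrophages from their neighbours. Infected skin can hold Ly6G+ cells, probably not derived from monocytes, that are also GFP+, F4/80+, CD68+ and mononuclear. My four observations could all describe them. Day ten is no reassurance, since they can accumulate after monocytes.

I will stain new sections from all three days for CD11b, Ly6C and Ly6G, choosing clone 1A8 because Gr-1 binds both Ly6 antigens. Z-stacks should help me avoid reading two touching cells as one. I will count Ly6C+Ly6G− and Ly6C+Ly6G+ cells separately, and only then score macrophage markers within each group.

The CD11b+ density minus the CD11b+Ly6G+ density is my ceiling for monocytes/macrophages, as dendritic cells and eosinophils may remain. Sections from separate CX3CR1-GFP mice would help, because a missing signal would argue against monocyte origin.

This phenotype is well described in only one viral model, so Ly6G+ cells may prove rare here. Until I have looked, my axis label will read "Csf1r-GFP+ F4/80+ CD68+ cells."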